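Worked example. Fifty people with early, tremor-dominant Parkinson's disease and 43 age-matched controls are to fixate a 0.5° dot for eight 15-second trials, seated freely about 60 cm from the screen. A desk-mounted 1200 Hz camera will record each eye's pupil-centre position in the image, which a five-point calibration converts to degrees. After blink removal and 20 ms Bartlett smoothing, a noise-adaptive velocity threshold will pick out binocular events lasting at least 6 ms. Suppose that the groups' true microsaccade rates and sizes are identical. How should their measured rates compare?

Your signal starts as pupil position in a camera image, which changes when either the eye rotates or the head moves. You describe no corneal reflection or head reference to separate them. One degree of rotation moves the pupil only about 0.2 mm, so calibration turns 0.1 mm of head translation into roughly 0.5° of apparent gaze shift.

Limb tremor transmitted through an unsupported body can easily move the head that much. At 5 Hz, an amplitude of 0.1 mm gives peak apparent velocities of roughly 15° per second, comparable to those of small microsaccades. This slow oscillation passes through 20 ms smoothing almost intact, and it appears in both eyes, so the binocular requirement cannot remove it.

The adaptive threshold then treats that motion as noise. Because the threshold is usually several times the velocity spread, steady tremor rarely crosses it, but raises it enough that small, real microsaccades are left behind. Brief tremor bursts or jerks in otherwise quiet trials could add false events, although sustained rest tremor over 15 seconds should favour missed ones.

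You should therefore most likely measure a lower rate in patients despite identical true rates, with their detected microsaccades also appearing larger. The size of the deficit depends on how much tremor reaches the head. Stabilise the head, subtract residual motion using corneal reflection or a head marker, and compare thresholds between groups. Adding simulated microsaccades to each person's traces will show whether detection is equally sensitive.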